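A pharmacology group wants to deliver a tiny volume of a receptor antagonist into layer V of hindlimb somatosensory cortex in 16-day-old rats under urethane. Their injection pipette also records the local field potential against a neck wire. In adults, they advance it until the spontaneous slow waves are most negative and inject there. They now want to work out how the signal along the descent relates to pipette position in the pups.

Synaptic current entering cells makes nearby tissue negative, while return currents make other depths positive. The largest negativity therefore follows the dominant input. Strong middle-layer sinks put it in layer V in adults, with reversal near 400 µm. At days 14–16 those currents are immature, despite adult-like layer thickness, so layer VI dominates and delta reverses gradually around 750–900 µm (layers IV–V).

It follows that seeking maximum negativity overshoots layer V, and scaling adult landmarks cannot help. Since evidence is limited, map several pups, mark the sites, and set injection depth from shrinkage-corrected histology.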